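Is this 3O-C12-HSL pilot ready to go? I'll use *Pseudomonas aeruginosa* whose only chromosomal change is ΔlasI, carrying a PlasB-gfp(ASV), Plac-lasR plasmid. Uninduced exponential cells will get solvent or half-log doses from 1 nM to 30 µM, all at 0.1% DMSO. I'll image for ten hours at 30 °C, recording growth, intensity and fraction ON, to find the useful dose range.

Solvent effects would be most people's first question, but your DMSO is matched throughout.

What caught my eye was the receptor gene under another species' promoter, since parts moved between hosts don't always perform. Plac-lasR can provide no measurable activity in *P. aeruginosa*, probably because it is weakly expressed. Labs' results vary, so anyone depending on that cassette should test it, or risk dark cells at every dose.

That outcome requires the plasmid to be the sole source of LasR, however. Your only deletion is lasI, so the chromosome supplies the receptor whether the cassette works or not. You have no need for another strain or a complementation test.

Run it as written. Ten hours allows for the slow rise of GFP(ASV), whose half-life can be about six hours here, and your range doesn't presume that 1 µM saturates. Once you see the plateau, place the main experiment's doses closely around the midpoint.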